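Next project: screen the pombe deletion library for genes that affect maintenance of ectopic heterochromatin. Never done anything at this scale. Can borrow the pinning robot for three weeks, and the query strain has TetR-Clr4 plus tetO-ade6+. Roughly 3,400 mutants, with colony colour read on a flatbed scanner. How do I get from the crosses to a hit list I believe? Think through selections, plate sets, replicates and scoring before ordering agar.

Pilot one plate before borrowing the robot, since three weeks allows about one full pass.

1. Check the query. With epe1+, silencing usually vanishes quickly after release, which suits finding stabilising mutants. Use epe1Δ to find maintenance failures. You need an h− strain for the h+ library, selectable markers on each component and mutant endogenous ade6.
2. Cross in 384 format, about ten plates including controls, on SPAS for three days at 25°C. Run two independent crosses.
3. Remove parents and diploids with PEM-2 cycloheximide selection if available, or enrich for spores with three days at 42°C.
4. Germinate on YES, then select twice with G418 (100 µg/ml) plus selection for each query component. Avoid selecting for Ade+.
5. Pin quadruplicates at 1536 onto low-adenine medium with and without tetracycline. Budget about 150 plates, including spares, and scatter neutral and clr3Δ or swi6Δ controls across them.
6. Grow for three to four days, chill overnight to deepen the colour and scan with fixed settings.
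7. Normalise redness by plate and position, and exclude tiny colonies. Rank the change with tetracycline among mutants that are as red as neutral controls without it. List paler ones as initial silencing defects with maintenance unresolved, since normalising cannot equalise their starting chromatin. Glucose signalling mutants such as git3Δ may land here despite having less Epe1, so check their colour without tetracycline.

Keep hits that agree between crosses, flagging adenine pathway genes and loci linked to the query components. Believe them after PCR verification, a fresh cross and single-colony sectoring assays.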